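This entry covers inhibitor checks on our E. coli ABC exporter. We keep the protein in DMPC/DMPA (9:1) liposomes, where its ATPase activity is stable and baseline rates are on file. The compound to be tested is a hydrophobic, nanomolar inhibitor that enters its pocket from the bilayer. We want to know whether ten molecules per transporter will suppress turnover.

1. Provisionally expect near-control activity. DMPC/DMPA can support turnover yet mask inhibition, possibly because the compound penetrates it poorly.
2. Also reconstitute in native-like POPE/POPG (4:1) at the same lipid-to-protein ratio, because roughly 30 times less compound may suffice there. That estimate rests on thin evidence, so measure both.
3. Titrate from equimolar to at least 300-fold excess, since shorter series can miss the response. Match preincubation times and normalize each series to its own solvent control.
4. Adopt the mixture that responds at a low dose, because heavy loading can disrupt bilayers.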